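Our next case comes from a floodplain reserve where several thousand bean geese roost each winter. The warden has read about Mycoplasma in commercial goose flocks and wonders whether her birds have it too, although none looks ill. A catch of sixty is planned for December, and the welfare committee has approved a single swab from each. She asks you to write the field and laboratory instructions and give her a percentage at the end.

Your most important instruction is which end of the goose to swab. Many of you will have thought of the throat, because you learned mycoplasmas as respiratory organisms. Do that and you may get a couple of positives, and tell the warden that carriage is rare. Swab the cloaca of those same birds and you may well find that most are carriers. Goose mycoplasmas live mainly around the cloaca and reproductive tract, and a goose needn't be farmed or ailing to have them.

So tell the field team to slide a sterile synthetic swab gently into the vent, one to two centimetres, and rotate it against the lining. Faeces alone are not the sample you want. The swab goes into PCR-compatible transport medium, stays cool, and is frozen that day at minus twenty Celsius or below. Those handling details are ordinary good practice, and have not been optimised for this job.

At the bench, begin with a genus-specific 16S rRNA PCR. Put an internal amplification control in it, or faecal inhibition will look like a clean bird. Next, take your positives through four species PCRs. M. anserisalpingitidis comes first, as it is likely to account for most, followed by M. anseris, M. anatis and M. cloacale. What if all four are negative? Sequence the 16S product, because geese also carry mycoplasmas that have no name yet. Then confirm some of your M. anserisalpingitidis results by sequencing part of rpoB.

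The warden's percentage is positives divided by birds tested, times a hundred, labelled as cloacal detection in bean geese. Explain that it demonstrates neither disease nor transmission.

How sure are we? The data are few and chiefly from carcasses, so where you are allowed, sample both sites and compare the birds positive at just one. And don't carry this rule over to chickens or to a respiratory outbreak, where you still need airway samples.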